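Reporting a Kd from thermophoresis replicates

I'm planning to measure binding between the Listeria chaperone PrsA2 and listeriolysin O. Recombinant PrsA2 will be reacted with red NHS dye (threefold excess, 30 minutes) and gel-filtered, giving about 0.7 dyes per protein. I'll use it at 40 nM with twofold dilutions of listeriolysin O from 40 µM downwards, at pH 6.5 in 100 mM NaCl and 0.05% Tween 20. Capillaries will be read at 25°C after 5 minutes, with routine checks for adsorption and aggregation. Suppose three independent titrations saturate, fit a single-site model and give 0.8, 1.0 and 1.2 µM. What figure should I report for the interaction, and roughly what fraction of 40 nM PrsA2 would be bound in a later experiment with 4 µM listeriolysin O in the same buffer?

The dye deserves attention first because only labelled PrsA2 is observed. Each attachment removes a positive charge and adds a bulky group that could block or create a contact. At 0.7 dyes per protein, however, most fluorescent molecules carry just one, distributed among the many lysines of this lysine-rich protein. A severalfold distortion would require labelling to concentrate at the interface, or the dye itself to bind listeriolysin O with substantial affinity. Neither is especially likely, and saturable single-site curves give no hint of differently behaving populations. Gel filtration removes free dye and reaction by-products. Competition with unlabelled PrsA2 would provide confirmation, but nothing here calls for a correction.

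The buffer and handling could also affect listeriolysin O, which unfolds and aggregates at neutral to alkaline pH when warm. Five minutes at pH 6.5 and 25 °C is mild, the infrared heating is small and brief, and there is no cholesterol-containing membrane to drive assembly. Tween 20 at roughly 0.4 mM forms micelles and might mask some hydrophobic surface, but it also limits adsorption to the glass. The planned checks cover gross sticking and aggregation, and any modest detergent or salt effect carries over to the later experiment in the same buffer.

Finally, depletion of the titrant is negligible because 40 nM is 25-fold below the fitted Kd. The top concentration is 40 times the Kd, giving about 98% saturation and a well-defined plateau.

The figure to report is Kd = 1.0 ± 0.2 µM (mean ± standard deviation, three independent titrations), measured by thermophoresis with amine-labelled PrsA2 at pH 6.5 and 25 °C in the stated buffer. At 4 µM listeriolysin O, the bound fraction is 4/(4 + 1), or about 80%, corresponding to roughly 32 nM PrsA2. The range of fitted values gives about 77–83%.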